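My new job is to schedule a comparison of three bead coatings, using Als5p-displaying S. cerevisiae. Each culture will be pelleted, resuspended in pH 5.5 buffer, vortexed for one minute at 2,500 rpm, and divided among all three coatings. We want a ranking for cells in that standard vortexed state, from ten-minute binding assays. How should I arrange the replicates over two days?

The usual worry would be expression varying between cultures, but each culture meets every coating, so I can compare within cultures.

What catches my eye is the spin, since cells can react to processing in ways that get mistaken for their ordinary behaviour. Blood vessel cells given plasmids probably do this, mounting a defence that makes them look inherently bad at expression. With Als5p, pelleting and resuspension alone can boost binding about 1.7-fold.

For that to deceive me, though, I'd have to be claiming something about undisturbed cells. We want a standardized activated state, and the spin is simply part of its recipe. Washing suits that purpose.

I'll run two independent cultures each day, with triplicate tubes per coating, making eighteen tubes daily. I'll wash and vortex as written, average the triplicates, and rank the coatings with culture as the unit of replication.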